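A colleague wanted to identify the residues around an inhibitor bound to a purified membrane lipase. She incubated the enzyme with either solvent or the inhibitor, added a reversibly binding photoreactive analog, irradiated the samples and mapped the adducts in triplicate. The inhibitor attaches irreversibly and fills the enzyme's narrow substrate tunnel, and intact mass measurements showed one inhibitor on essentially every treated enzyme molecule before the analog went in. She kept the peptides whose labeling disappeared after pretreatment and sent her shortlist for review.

Keeping only protected peptides is the standard approach, and its weakness is that it can discard real sites of a weak, reversible, hydrophobic ligand. Even a 100-fold excess may fail to displace a tighter probe, or may share the pocket with it. In that setting, unprotected sites remain unresolved and need ranking by probe saturation and by independent structural or functional support.

Neither route to failure is open in her experiment. The inhibitor was already covalently attached to essentially all the enzyme, so the probe could not outcompete it. It also fills the tunnel, leaving no space for a second occupant. Labeling that survives pretreatment therefore comes from outside the space she wants to map, and she was right to leave it off the shortlist.

The review approves her selection without further labeling experiments. She should model both compounds in the tunnel, since an adduct can sit a turn or two of helix from the inhibitor's contacts. She can then mutate the lining residues and measure both basal lipase activity and inhibition.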